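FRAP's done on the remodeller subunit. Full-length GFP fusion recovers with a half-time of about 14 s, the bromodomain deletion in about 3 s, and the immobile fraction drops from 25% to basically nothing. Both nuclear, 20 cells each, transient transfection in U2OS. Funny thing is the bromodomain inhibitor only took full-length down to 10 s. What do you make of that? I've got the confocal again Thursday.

My best bet is that the inhibitor removes only part of what the bromodomain contributes, though I'd rule out underdosing first. Also check that 14 versus 10 s holds up against your cell-to-cell scatter.

1. The domain may do more than bind acetyl-lysine. Some bromodomains also contact DNA, and a deletion can disrupt folding or assembly into the remodeller. Your 3 s recovery with no immobile fraction would fit an unincorporated subunit. The cleanest test is to mutate the conserved pocket asparagine to alanine or phenylalanine. Recovery near 10 s would mean the drug was doing its job, while 3 s would point to incomplete inhibition. A GFP pulldown blotted for a core subunit will show whether the deletion still assembles.

2. Inhibition may be incomplete. Cellular potency is often much weaker than the in vitro Kd suggests. If recovery keeps getting faster with dose, you were underdosing. Confirm that the compound covers your particular bromodomain, and try a chemically unrelated one if available.

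3. There may be little acetylation-dependent binding to lose. Raising acetylation with about 2.5 µM SAHA overnight often widens the window in bromodomain FRAP.

4. Overexpression may be blunting the difference by adding unbound protein. Plot half-time against brightness in your existing cells, and use dim, matched cells if there's a trend.

5. Less likely, GFP may be exaggerating the deletion's effect. A tag can hinder a second chromatin contact that only matters once the domain is gone, even when both constructs are identically tagged and nuclear. Before calling the domain required, compare both with GFP at the other end. If the gap narrows, the tag was contributing.

For Thursday, I'd run full-length with matched DMSO and with one, three and ten times your current dose, pretreating for an hour and keeping the drug in the imaging medium. Add SAHA with and without inhibitor, starting Wednesday, and the deletion with and without the top dose to reveal nonspecific effects. Include free GFP to see how close the deletion is to simple diffusion.

Keep the bleach settings fixed, record for at least two minutes, and compare immobile fractions too, since the drug could release that stable 25% while barely changing the half-time. Order the primers for the point mutant and the GFP swap now for the following session.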